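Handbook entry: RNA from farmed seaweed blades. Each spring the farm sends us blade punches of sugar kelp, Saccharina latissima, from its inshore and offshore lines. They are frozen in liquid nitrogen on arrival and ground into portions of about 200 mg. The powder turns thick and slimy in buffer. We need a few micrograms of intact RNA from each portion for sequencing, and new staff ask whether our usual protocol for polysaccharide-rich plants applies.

1. Check the lineage. In agar-producing reds, CTAB loses most of the RNA that quick guanidine lysis and a silica column would recover. Sugar kelp is a brown, so that concern does not apply.
2. Lyse in CTAB buffer as usual, because the phenolics and alginate of browns tend to defeat columns.
3. Extract with chloroform, without phenol, to remove protein and pigment.
4. Precipitate with lithium chloride, which leaves most polysaccharide in solution, then wash and redissolve.
5. Treat with DNase and check integrity, since a good yield can still be degraded.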